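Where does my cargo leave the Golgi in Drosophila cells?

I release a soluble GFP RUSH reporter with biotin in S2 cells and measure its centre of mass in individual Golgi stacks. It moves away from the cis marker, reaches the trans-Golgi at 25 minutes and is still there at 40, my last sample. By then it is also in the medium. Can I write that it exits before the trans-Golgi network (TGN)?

Best answer: Not yet. Fresh cargo entering the cis face and older cargo concentrating in the TGN can average to a trans-Golgi position. Chase for at least 60 minutes, until the ER empties but Golgi signal remains, and see whether the centre advances. Use immunogold electron microscopy at plateau times to look for separate cis and TGN peaks. Add a furin site to the reporter and immunoblot: mostly intact protein in cells with only cleaved protein in medium supports TGN passage. Evidence comes mainly from HeLa cells and other labs' results are mixed, so check that all three agree in S2 cells.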